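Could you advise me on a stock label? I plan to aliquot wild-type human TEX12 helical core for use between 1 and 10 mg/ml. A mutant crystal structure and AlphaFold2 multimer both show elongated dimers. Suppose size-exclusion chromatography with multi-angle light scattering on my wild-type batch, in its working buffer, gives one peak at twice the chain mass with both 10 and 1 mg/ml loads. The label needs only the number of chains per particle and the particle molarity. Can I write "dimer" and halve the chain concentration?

Yes, those results would support both entries. You would have weighed the very protein going into the tubes, in the right buffer, and its mass would have held steady through a tenfold dilution.

The trouble with this protein begins when someone uses a two-chain mass to endorse the elongated structures. The wild-type TEX12 core dimer is much shorter in solution than either the mutant crystal dimer or the prediction, which exaggerate its length up to twofold. A claim about dimensions therefore calls for X-ray scattering in solution. Your label, however, records only a count and a concentration, and neither depends on how the chains fold.

Here is the plan. Divide the measured molar mass by the mass calculated for one chain, including any tag that remains, to give the chain count of two. Then divide the stock concentration in mg/ml, which equals grams per litre, by twice the chain's molar mass in grams per mole. That gives moles of dimer per litre. State that the molarity refers to dimers, so that nobody halves it again.

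Write "dimer" on the tubes and go ahead with aliquoting.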